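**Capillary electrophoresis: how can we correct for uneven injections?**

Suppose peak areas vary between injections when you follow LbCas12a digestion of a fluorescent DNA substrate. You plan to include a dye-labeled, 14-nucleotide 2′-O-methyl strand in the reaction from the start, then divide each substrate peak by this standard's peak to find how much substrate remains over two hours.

Make the standard entirely from locked nucleic acid (LNA). Active LbCas12a leaves short all-LNA strands whole but cleaves fully 2′-O-methyl or phosphorothioate ones, and a shrinking standard would exaggerate the substrate remaining. Scattered LNAs only delay or relocate the cuts.

Protection has not been consistent from lab to lab, so first incubate the standard and a plain DNA version for four hours, both with and without target. Target should fragment the DNA and produce no new peaks from the standard. When both conditions hold, normalize your injections to the LNA peak.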